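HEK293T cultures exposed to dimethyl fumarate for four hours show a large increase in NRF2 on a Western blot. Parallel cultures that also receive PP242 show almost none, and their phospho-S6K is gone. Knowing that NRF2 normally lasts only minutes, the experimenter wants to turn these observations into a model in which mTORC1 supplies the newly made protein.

Accumulation equals synthesis minus degradation, so rapid turnover demands synthesis, though not necessarily mTORC1. PP242 could shift either term through another target. If mTOR is responsible, equal inhibition by different chemistry must reproduce the block.

Before modelling, therefore, match Torin1 to PP242 on phospho-S6K and phospho-4E-BP1, include rapamycin and starvation, and test each activator-induced increase in normalized NRF2 against vehicle's. In these cells PP242 can be the only treatment that blocks, making an off-target action probable. Evidence is thin and varies between labs, so confirm this with your activator.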